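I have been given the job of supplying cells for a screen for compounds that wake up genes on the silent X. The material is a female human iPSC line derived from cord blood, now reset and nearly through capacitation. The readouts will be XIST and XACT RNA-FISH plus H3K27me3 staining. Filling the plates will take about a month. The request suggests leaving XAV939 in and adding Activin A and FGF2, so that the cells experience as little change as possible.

The suggested mixture is XAF, and these cells would sit in it for a month with a freshly inactivated X. Keeping Wnt inhibited sounds gentle, but silencing tends to decay sooner there than in E8. My untreated wells could already be undergoing the very change we want the compounds to cause.

So I will grow the supply in E8. First I will put away vials, RNA and coverslips from the last day of capacitation. I will run XIST qPCR against that RNA every few passages, then stain around day 21 and again at plating. If the eroded share keeps growing, I will go back to the vials, because E8 cannot reverse the loss or hold it off forever.

I also need the right acceptance rule. An XIST cloud on an H3K27me3 domain counts as inactive even if both chromosomes make XACT, as recently silenced ones sometimes do. I will count biallelic XACT as erosion only when both domains are missing.

Little is known about other lines, so I will keep a small sister culture in XAF and compare.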